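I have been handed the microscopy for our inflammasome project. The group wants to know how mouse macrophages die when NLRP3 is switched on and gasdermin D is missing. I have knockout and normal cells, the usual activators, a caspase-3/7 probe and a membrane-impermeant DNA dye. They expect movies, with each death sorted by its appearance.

If appearance decides, my activator matters most. Nigericin could make knockouts look necrotic even with apoptotic caspases running, probably by upsetting their osmotic balance. I'll use 5 mM ATP.

Could the probe alone settle things? No, because pyroptosis lights it up too. I need dye entry time minus probe onset time, with normal cells defining what is simultaneous. Cells that shrink, fragment and light up clearly before leaking are apoptotic, while those that swell with coincident signals are lytic.

Not every lab sees this distortion, so I'll try both activators side by side first.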